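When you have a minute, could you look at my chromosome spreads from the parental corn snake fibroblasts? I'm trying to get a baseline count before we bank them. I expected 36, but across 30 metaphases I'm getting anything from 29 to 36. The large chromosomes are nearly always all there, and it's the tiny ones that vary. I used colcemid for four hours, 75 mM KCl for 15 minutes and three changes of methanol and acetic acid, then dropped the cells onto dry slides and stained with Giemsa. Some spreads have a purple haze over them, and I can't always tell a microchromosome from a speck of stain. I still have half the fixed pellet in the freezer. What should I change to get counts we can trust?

Your cells are probably a normal 36, with 16 large chromosomes and 20 microchromosomes. From your description, leftover cytoplasm is the likeliest thing hiding the small ones.

1. Wash the remaining pellet two or three times in fresh, cold 3:1 methanol and acetic acid.
2. Drop a dilute suspension onto clean, wet slides at about 50% humidity, checking by phase contrast.
3. Stain with DAPI to distinguish DNA from specks, or use freshly filtered Giemsa and rinse well.
4. Photograph 30 intact spreads, skipping scattered ones, which lose microchromosomes. Look for a clear mode at 36.

If haze persists, harvest again with 25 to 30 minutes in KCl. Also cut colcemid to one or two hours, since long exposure condenses microchromosomes into dots.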